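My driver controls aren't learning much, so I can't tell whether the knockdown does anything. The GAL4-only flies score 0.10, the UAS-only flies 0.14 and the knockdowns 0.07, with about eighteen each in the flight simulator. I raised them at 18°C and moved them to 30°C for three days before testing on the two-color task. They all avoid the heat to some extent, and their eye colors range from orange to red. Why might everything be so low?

My first suspect is the three days at 30°C, which can weaken performance in every genotype. In order, I'd consider:

1. The shift is stressing them. Try two days on fresh, moist food, with a few hours' recovery at 25°C, and confirm the knockdown persists.
2. Vision or background is limiting. Orange eyes screen light poorly, so outcross everything and give all groups a wild-type white gene.
3. Training is too weak. If avoidance scores are below about 0.5, re-aim and increase the heat, and balance the colors' brightness.
4. The patterns sit too low. Colored bars on black, at or below eye level, can give heat avoidance but little memory. If that's your display, level each head and try centering them 20° up.

To separate these, run about twenty shifted and twenty unshifted wild types, hoping for roughly 0.3. If only unshifted flies learn, blame the shift. If both do, suspect your stocks, and if neither does, the rig. Should shorter shifts still hurt, try drug-induced GeneSwitch.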